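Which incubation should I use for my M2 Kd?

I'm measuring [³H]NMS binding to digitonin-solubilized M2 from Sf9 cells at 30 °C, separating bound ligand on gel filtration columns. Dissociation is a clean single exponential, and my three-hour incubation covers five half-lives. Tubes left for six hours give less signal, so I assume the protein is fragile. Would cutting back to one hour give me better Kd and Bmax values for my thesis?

Go longer, to about 15 hours. In your system, binding overshoots at around 20 minutes and then comes down to a nonzero plateau that is stable from 9 to 21 hours. One hour would give you more counts but overstate affinity, capacity, or both. At equilibrium, expect a Kd of roughly 10 nM.

The half-life rule works when sites have fixed properties. Yours appear to redistribute slowly toward lower affinity, which can happen even with single-exponential dissociation and a Hill coefficient near 1. Cooperativity within oligomers might explain it, but that has not been proved.

You can verify the timing in your own extract.

1. Measure specific binding at, say, 2, 10, and 50 nM. Take points every few minutes during the first hour, followed by 3, 6, 9, 15, and 21 hours. Don't quit when the curve first flattens.
2. Fit any rise and fall with the empirical equation B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t). Let the final level P float. A is the size of the slow component, and the two rate constants describe the fall and the rise. Past the peak, stopping at time t overestimates binding by a fraction of about (A/P)·exp(−k_slow·t).
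3. See where the decline ends, which is the crucial thing your six-hour tubes cannot show. Settling above zero supports redistribution. Ongoing loss suggests inactivation, which does also occur in receptor extracts.
4. Pick a time at which all three concentrations have visibly settled.
5. Run a fresh saturation curve for that duration, and confirm that your kinetic endpoints sit on it.
6. If you still suspect that a fragile fraction died and left a stable remainder, add saturating NMS late and look for recovery of the lost binding.

Report Bmax specifically as NMS capacity. Allow about 30 hours if you switch to [³H]QNB, and recheck the timing if you add an allosteric modulator, which can conceal the peak while delaying equilibrium.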